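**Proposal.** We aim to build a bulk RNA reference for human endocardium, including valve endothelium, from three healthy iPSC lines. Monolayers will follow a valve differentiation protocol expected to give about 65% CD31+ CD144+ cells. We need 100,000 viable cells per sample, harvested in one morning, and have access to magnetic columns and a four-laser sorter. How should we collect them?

**Review.** Your yield is stated in terms of one marker combination, and it would be tempting to collect on that alone. But a marker that distinguishes a target from one background may fail against another, so that unrelated material is counted as target. The dye QUMA-1, for instance, reports four-stranded RNA in human cells, whereas much of its signal in fixed malaria parasites comes from DNA.

CD31 and CD144 distinguish endothelium from the rest of your culture, but that 65% will include vascular endothelium. Collect it all, and your reference will present vessel genes as endocardial while understating the real ones.

Use the sorter, staining for viability, CD144, LEPR and CLDN5. Choose antibodies against extracellular epitopes, with unfixed vascular cells as the CLDN5 positive control. Within live CD144+ singlets, draw boundaries from fluorescence-minus-one controls, collect LEPR+ CLDN5− cells, and divert CLDN5+ vascular cells to a second tube. Leave NPR3 out: although it marks chamber endocardium, it would cost you the valve cells. Because the sort is not widely validated, pilot each line, and sequence once qPCR shows higher ADGRG6 and ART4, and lower PDGFB and A2M, in the first tube.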